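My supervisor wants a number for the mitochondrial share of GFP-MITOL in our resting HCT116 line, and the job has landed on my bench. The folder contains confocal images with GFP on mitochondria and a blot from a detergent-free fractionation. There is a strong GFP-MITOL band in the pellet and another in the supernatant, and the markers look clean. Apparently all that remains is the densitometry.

I should not turn that blot into a statement about living cells. MITOL can detach during fractionation despite being a four-pass protein, so the pellet probably understates what was on mitochondria. TOM20 need not leave with it, which makes the clean markers poor reassurance.

I need fresh homogenates, made quickly on ice. One will have 10 µM NMS-873 in the lysis buffer to inhibit p97/VCP, which might be pulling MITOL out after lysis. Its partner will have vehicle. Neither culture gets pretreated, since that would block genuine movement.

Once the nuclei are gone, I'll spin at 3,000 × g, then at 100,000 × g, and blot matching cell equivalents with the markers. The released share is the final supernatant over all three fractions combined, provided they add up to the input.

A drop with inhibitor would point to a preparation artifact. I can't promise one, because the drug's independent effect isn't established. Without a drop, I'll vary the dose and the standing time. Whatever number I report will describe an enriched fraction and sit beside the images.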